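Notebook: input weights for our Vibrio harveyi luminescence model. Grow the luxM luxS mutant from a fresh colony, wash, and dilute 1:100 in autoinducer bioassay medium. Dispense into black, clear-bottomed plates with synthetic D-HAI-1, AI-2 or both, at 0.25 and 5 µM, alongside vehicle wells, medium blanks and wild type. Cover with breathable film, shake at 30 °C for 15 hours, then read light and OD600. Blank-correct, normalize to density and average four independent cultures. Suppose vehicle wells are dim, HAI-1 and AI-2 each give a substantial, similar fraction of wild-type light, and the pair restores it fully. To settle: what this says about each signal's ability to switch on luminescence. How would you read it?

Light output in V. harveyi reflects three receptors feeding one phosphorelay: LuxN senses HAI-1, LuxPQ senses AI-2, and CqsS senses CAI-1. Without its signal, each acts as a kinase that keeps LuxO phosphorylated and luminescence repressed. With its signal, each becomes a net phosphatase. The effect of any one signal therefore depends on the state of the other two receptors.

Several possible problems look minor here. AI-2 needs borate to form its active ligand, and synthetic signals can degrade, but clear individual responses and full rescue argue against a serious shortage of either. Black walls limit cross-talk, while shaking under breathable film reduces the risk of oxygen limiting luciferase.

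The concern that remains is that a luxM luxS mutant still has cqsA and makes its own CAI-1. Washing removes what was carried over, but 15 hours of growth from a 1:100 dilution gives a dense culture in which it can accumulate again. Your HAI-1 wells therefore probably report HAI-1 plus CAI-1, your AI-2 wells report AI-2 plus CAI-1, and the pair supplies all three. Dim vehicle wells do not exclude this, because they show only that CAI-1 cannot overcome two active kinases. It could still tip the balance once one of them is switched off, although findings on this effect vary from lab to lab. Weights fitted as though each signal acted alone could then overstate what either can do.

I would read the result as showing that HAI-1 and AI-2 each raise luminescence substantially and similarly at these doses, in dense cells that can still make CAI-1. It does not establish that either is sufficient alone. I am confident of that limitation, though unsure how large the CAI-1 contribution is. Before fixing the weights, repeat the assay in a luxM luxS cqsA triple mutant, with and without added CAI-1.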